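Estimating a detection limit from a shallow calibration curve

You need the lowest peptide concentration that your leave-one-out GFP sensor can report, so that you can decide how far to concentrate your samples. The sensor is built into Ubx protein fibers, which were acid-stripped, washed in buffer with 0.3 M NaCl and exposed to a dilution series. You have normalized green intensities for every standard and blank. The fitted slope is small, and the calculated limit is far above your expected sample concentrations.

That limit probably reflects obstructed sensors. Without peptide, the pocket's negatively charged border seems to adhere to the positive fiber, flattening the calibration. Prepare fresh fibers with 1.0–1.25 M NaCl in the stripping and refolding solutions alike. Expect little response at 0.5 M and overly bright blanks at 1.5 M. Verify that 120 µM peptide clearly exceeds the blank, then repeat the standards and estimate the limit as three blank standard deviations divided by the initial slope. Sensitivity at low concentrations is unestablished, so measure it before planning sample preparation.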